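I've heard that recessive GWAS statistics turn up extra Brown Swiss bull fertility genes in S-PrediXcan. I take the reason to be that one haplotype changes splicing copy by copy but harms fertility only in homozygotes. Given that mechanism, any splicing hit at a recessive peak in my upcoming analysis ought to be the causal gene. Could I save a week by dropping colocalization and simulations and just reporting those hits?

I'm leaning too hard on that mechanism. Recessive input does yield extra candidates, but the splicing account is only the probable explanation. Even if true, it wouldn't calibrate my P values or exclude a neighboring gene on the same haplotype. I'll run the better recessive coding per variant, signed for the alternate allele, beside additive input through both S-PrediXcan and colocalization. For extra genes, I'll repeat the scans and gene tests on simulated null traits that preserve relatedness, adopting empirical thresholds if they are inflated. I'll spend the week and call the survivors candidates.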